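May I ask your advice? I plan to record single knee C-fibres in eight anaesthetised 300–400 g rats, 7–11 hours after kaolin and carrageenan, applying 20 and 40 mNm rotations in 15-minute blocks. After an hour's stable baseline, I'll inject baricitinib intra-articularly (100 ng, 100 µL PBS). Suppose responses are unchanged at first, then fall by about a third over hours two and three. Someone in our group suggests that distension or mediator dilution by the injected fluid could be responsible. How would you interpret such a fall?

Your colleague's suggestion is reasonable, since 100 µL is a substantial volume for a rat knee, but the timing argues against it. Distension is greatest immediately after injection and subsides as the capsule relaxes and fluid is absorbed. It would also tend to excite mechanosensitive fibres. Dilution likewise peaks at once, and inflamed tissue keeps replenishing short-lived mediators such as prostaglandins. To explain your result, the fluid would have to do nothing when its effects were greatest, then remove a third of the response as they faded. Slow recovery from sensitisation after dilution is conceivable, but unlikely when nothing has been washed out of the joint.

The other possibility is drift, through waning inflammation or deterioration of the preparation. Kaolin and carrageenan sensitisation is generally well established and sustained over this period, and your stable hour argues against a decline of that size. It cannot guarantee the next three hours, so check that spike shape, blood pressure and temperature held steady.

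Your dose gives about 2.7 µM in the injectate, comfortably above what inhibits JAK1 and JAK2 even after some dilution. A gradual response fits the interruption of cytokine signalling that maintains sensitisation.

I would interpret the fall as most likely a real effect of baricitinib, reducing the mechanical responsiveness of inflamed joint afferents. A time-matched PBS group would confirm this and establish how much of the third is attributable to the drug. The recording would not tell you whether it acts on the neurons themselves or on surrounding inflammatory cells.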